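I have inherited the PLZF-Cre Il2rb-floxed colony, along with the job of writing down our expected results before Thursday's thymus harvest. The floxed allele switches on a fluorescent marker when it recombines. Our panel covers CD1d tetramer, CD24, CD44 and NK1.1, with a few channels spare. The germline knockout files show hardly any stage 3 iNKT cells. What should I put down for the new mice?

My prediction has to follow when CD122 actually disappears. PLZF turns on early, but excision lags, misses some cells and leaves existing receptor behind, so copying the germline result would overstate the defect. I will predict roughly normal numbers, stages and subsets, with reduced CD122 in marked cells. At each stage, I will record the marked fraction and calculate residual CD122 intensity as (marked − background) / (same-stage control − background). I would expect severe depletion only if most cells lost the receptor before they needed it.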